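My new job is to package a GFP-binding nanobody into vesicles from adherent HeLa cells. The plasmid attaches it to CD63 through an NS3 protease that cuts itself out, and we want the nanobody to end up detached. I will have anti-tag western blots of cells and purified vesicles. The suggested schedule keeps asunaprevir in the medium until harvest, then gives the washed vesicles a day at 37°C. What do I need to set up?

The schedule assumes that the protease will get going once the drug is washed away. For Cre vesicles from suspension 293 cells, that fails. Those made under asunaprevir carry almost entirely intact fusion, and even three days of warming releases no appreciable extra cargo. Those made without it yield cleaved cargo alongside some fusion. They stall after isolation too, so retained drug cannot be the whole explanation, and I shouldn't count on better washing.

My default is therefore no drug and no warming. Nobody has established the same behavior for my nanobody or for HeLa cells, so my first preparation has to check it.

I'll transfect three cultures in serum-free medium. The main one gets the fusion and no inhibitor. A small one gets the fusion and 3 µM asunaprevir, to show me where uncut protein runs. The third expresses the nanobody without an anchor.

At 48 hours I'll collect the medium and, working at 4°C, do differential centrifugation, iodixanol flotation and a PBS wash. Anything I don't use fresh goes to −80°C.

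Next I'll divide both fusion preparations and give half of each the suggested day at 37°C. I'll blot equal amounts of those four samples beside the cell lysates and the unanchored control, working out the expected sizes from my plasmid. If unanchored nanobody turns up in vesicles, I'll suspect contamination or passive loading.

I also want proteinase K digests with and without detergent. Protection that disappears with detergent means the nanobody is enclosed. I still can't claim that it floats free inside, since cutting might occur during isolation or lysis.

If cleaved nanobody is scarce, I'll move to the C1A/S155D DnaB mini-intein, which gives more cleaved product with Cre, and repeat the blot. Unless drug or warming beats my untreated, unwarmed lane, I'm leaving both out.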